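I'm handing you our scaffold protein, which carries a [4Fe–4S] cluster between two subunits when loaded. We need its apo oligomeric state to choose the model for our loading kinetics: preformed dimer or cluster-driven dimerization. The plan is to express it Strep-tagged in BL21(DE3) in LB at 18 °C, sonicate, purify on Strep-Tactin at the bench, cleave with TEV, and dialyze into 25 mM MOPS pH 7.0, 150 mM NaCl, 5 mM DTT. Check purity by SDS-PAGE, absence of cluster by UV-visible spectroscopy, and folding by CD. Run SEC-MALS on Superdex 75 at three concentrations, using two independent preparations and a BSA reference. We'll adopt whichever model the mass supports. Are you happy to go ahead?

The mass will tell me what state this preparation is in, so I need to know whether the preparation is really apo. UV-visible spectroscopy should reveal a surviving cluster, and bench purification will probably destroy much of it anyway. But a site without a cluster is not necessarily empty. Cysteines that bridge a cluster between two subunits can also form a tight tetrathiolate site for zinc, which is available during growth in LB and after lysis. One zinc ion could hold the dimer together.

Would any check catch that? Zinc has no visible absorbance, the protein could look folded by CD and pure on a gel, and 65 Da is far below what MALS resolves. DTT binds zinc, but I wouldn't trust it to strip such a site at pH 7. A tight zinc-bridged dimer could persist at all three concentrations and in both preparations, looking just like a preformed apo dimer.

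An intersubunit disulfide could do the same, although fresh 5 mM DTT makes that much less likely if the column runs in the stated buffer. Tag-driven association is dealt with by cleavage. BSA's different shape doesn't worry me either, because MALS measures mass independently of elution position, and the two proteins should have similar refractive index increments.

I would go ahead with two additions. First, measure zinc and iron in both preparations by ICP-MS against the dialysis buffer, where roughly half a zinc per subunit would be the warning sign. Second, treat a portion with EDTA under reducing conditions, remove the chelator, confirm that it is metal-free and still folded, and run it beside the untreated protein. Choose the model from the metal-free mass and use that material for the kinetics. I can't say zinc will be present, but I'm fairly sure the current checks would miss it.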